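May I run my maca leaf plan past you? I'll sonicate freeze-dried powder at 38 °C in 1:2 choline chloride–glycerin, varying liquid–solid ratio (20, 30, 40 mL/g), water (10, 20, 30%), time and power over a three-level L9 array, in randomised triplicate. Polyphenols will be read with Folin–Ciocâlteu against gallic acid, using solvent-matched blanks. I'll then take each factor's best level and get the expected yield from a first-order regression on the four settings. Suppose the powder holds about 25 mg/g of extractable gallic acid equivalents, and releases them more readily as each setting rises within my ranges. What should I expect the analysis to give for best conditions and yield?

I first wonder what the solvent does besides extracting. Glycerin and chloride barely reduce Folin reagent, and matched blanks cover their background. Choline, though, can form poorly soluble salts with phosphotungstate and phosphomolybdate. Your solvent contains roughly 3 M choline, but full extraction gives about 0.6–1.25 mg/mL gallic acid equivalents, so I'd dilute ten- to twentyfold with water anyway, before further dilution in the assay. That should make interference manageable. I'd prepare the standards in equally diluted solvent and spin out any haze before reading.

Sonication also heats the sample and can oxidise phenolics. With the temperature held at 38 °C and ordinary extraction times, I'd expect losses to be small beside the gains from better mixing. Water lowers the viscosity and swells the dry powder, both of which help, so I see nothing likely to reverse your trends.

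Then I consider the regression. Four factors use up all the L9's degrees of freedom between runs, so interactions are confounded with main effects, and the standard array omits the all-highest combination. Interactions would have to rival a main effect to change its best level, which seems plausible only for a factor that hardly matters. Curvature matters more for the predicted number, because extraction flattens as the powder empties. As a rough illustration, a mean of 20 mg/g plus 1.5 per factor predicts 26 at the top settings, slightly more than is available. That would be a modest overestimate, with the choice of conditions unaffected.

I'd expect the analysis to select 40 mL/g, 30% water, the longest time and the highest power, as the best within your ranges. The predicted yield should be around or above your best run, approaching 25 mg/g if those conditions nearly exhaust the powder. I'd run that combination and report its measured yield, treating any prediction above about 25 as overshoot.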